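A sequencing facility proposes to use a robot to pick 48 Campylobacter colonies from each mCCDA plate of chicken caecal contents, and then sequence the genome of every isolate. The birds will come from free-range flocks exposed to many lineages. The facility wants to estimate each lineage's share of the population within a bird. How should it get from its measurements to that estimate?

All 48 genomes come from picked colonies, so their fine resolution says nothing about whether those colonies represent the bird.

Let a lineage have frequency p in the caecum. If plating and picking amount to a random draw, one pick misses it with probability 1 − p, and n picks miss it with probability (1 − p)^n. For p = 0.2 and n = 48, that is about 2 in 100,000. Abundant lineages should almost never be absent.

Yet with mixed chicken samples, dozens of ordinary picks often do miss abundant types. Every pick can be of one type that contributes only a fifth of the reads obtained directly from the sample. That type might grow more efficiently on agar. Outright failure of the others to grow is not the main explanation, since missed types turn up when the whole plate is harvested. Whether a robot samples any more fairly needs checking on the instrument itself.

There are thus three populations, in the sample, on the plate and among the picks, and each needs its own measurement.

1. For the sample, bead-beat caecal contents and dilute the DNA 1:10 to relieve inhibition. Amplify the porA short variable region in triplicate with a high-fidelity enzyme and sequence deeply.
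2. For the plate, let the robot pick, then collect all the growth and sequence the same marker. This recovers more types than picking, although its proportions can stray well away from the direct ones.
3. For the picks, extract the porA allele from each genome.
4. Clear the amplicon data of chimeras, sequences with stop codons and variants with no more than ten reads overall. Subsample to a common depth.
5. Compare all three in about five birds, taking p from direct reads. If abundant types are missed more often than (1 − p)^48 predicts, reject colony counts as a measure of composition.

The facility should estimate shares of porA types from direct reads and use the genomes to characterise the isolates it recovers.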